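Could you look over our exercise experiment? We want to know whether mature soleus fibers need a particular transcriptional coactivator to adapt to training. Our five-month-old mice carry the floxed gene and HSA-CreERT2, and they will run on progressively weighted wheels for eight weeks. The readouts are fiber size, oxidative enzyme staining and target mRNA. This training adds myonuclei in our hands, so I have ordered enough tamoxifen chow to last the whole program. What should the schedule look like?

Keep your main cohort off that chow. HSA-CreERT2 can be trusted as fiber-specific only while satellite cells are quiescent, and your added myonuclei show that training activates them. Their progeny turn on the skeletal actin promoter as they differentiate, so tamoxifen appears to delete the gene in them too, probably before fusion. If they need your coactivator to fuse, you could get poor growth, weak Akt signaling and fibrosis, and wrongly blame the mature fibers.

1. Count wheel access as day 0, and give five daily tamoxifen doses on days −18 to −14.
2. Wait two weeks. This interval is a precaution, and a stable protein may need longer to disappear.
3. Give no tamoxifen from wheel access to harvest. This step matters most.
4. Confirm deletion in sedentary mice. Target mRNA in runners may come from progenitors, added nuclei or infiltrating cells even when Cre worked well.
5. Measure restored expression inside fibers by in situ hybridization. Estimate the unrecombined share of myonuclei as 1 − e × N0/N1, where e is initial recombination efficiency and N0 and N1 are nuclei per fiber in sedentary and trained muscle. If much expression returns, normal adaptation is inconclusive.
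6. Around days 3–7, sort myogenic cells, including differentiating ones, and test for the recombined allele. Lengthen the washout if you find tamoxifen-dependent recombination.
7. Assess growth by fiber cross-sectional area, since weight can rise without hypertrophy. Stain for embryonic myosin around day 7 to catch new fibers. These sampling days come from surgical overload and may need shifting for running.

If you suspect that added nuclei hide a phenotype, feed the chow to a separate cohort and interpret it as deletion in fibers plus differentiating progenitors. A Pax7-CreERT2 cohort helps distinguish the two.

The evidence for progenitor deletion is indirect and results differ between labs, so check it by running step 6 under both schedules.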